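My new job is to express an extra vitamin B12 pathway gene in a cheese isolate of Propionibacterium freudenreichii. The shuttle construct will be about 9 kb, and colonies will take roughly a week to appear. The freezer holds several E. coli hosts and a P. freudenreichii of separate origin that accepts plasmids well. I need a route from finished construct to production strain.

The last cell to replicate this plasmid won't be the cell that has to accept it. That matters wherever bacteria distinguish self from foreign by chemical labels on DNA. The labelling systems are gained and lost so readily that close cousins can disagree completely, and a wrong label may draw an attack that blank DNA would escape.

My instinct is to pass the construct through the obliging Propionibacterium. Yet its willingness to accept plasmids tells me nothing about whether its methylation suits the cheese isolate. If it doesn't, I could lose weeks to bare plates and decide that the insert is toxic.

I know that in bifidobacteria a same-species donor can fall below unmethylated DNA, probably because the recipient cuts at the added methyl groups. Hence the rule there of using dam⁻ dcm⁻ E. coli unless the donor comes from the recipient or has a confirmed matching pattern. I can't assume that propionibacteria behave alike, and the relative might really help. I'll verify the construct and make one preparation in dam⁻ dcm⁻ E. coli and another in the relative. Equal masses go into a single batch of cheese-isolate cells, three pulses each, alongside a no-DNA pulse. The relative joins my routine only if it outperforms the unmethylated preparation.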